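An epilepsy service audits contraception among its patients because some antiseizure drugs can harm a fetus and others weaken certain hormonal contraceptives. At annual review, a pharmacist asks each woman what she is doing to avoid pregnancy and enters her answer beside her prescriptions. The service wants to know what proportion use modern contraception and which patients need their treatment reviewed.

A volunteered answer is an incomplete basis for this audit. A woman taking carbamazepine may never mention the implant whose effectiveness it reduces. Asking by name can reveal substantial modern use, in some settings doubling reports of implants and injectables.

After the opening question, describe each remaining method and ask whether it was used, or in place, during the past month. Do this even when the patient has answered "nothing" or "condoms." Record the initial and prompted replies separately, using categories agreed in advance.

Subtract initial from final prevalence under two rules. When patients are classified by their most effective method, expect modern use to gain more than traditional use. When every method counts, withdrawal or periodic abstinence alongside a modern method also enters the total, yet modern gains can still be comparable. Use the complete list to review interactions.

Findings vary between research groups and may not carry over to specialist clinics. Compare both replies in a first batch of patients, and verify newly reported implants and injections against dates and records.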